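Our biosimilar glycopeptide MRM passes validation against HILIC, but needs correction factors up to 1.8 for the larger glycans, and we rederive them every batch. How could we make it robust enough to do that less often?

I'd bet the drift comes from charge state distribution, mass-dependent transmission or in-source fragmentation. A factor of 1.8 is reasonable for large glycans, so aim to make it stable.

First plot your historical factors. If their scatter is no greater than replicate precision, rederiving them just adds noise, and you can fix them at the mean. Otherwise, check these in order:

- If charge state ratios move between batches, sum all substantial charge states for each glycoform, and standardise mobile phase preparation and injected amount.
- If factors jump after cleaning or tuning, lock the resolution settings and check calibration across your highest precursor m/z.
- If truncated glycoforms appear exactly under larger, especially sialylated, ones, suspect in-source fragmentation. Try lowering the cone or declustering voltage, but no change doesn't rule it out, as in some sources the damage seems to occur during spraying and drying. Test lower desolvation temperature, desolvation gas flow and capillary voltage in combination, then lock settings that minimise the fragment-to-parent ratio with adequate signal.
- If proportions change on fivefold dilution, inject less, because the major glycoforms are saturating.

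Also optimise collision energy for each precursor, since response is steadiest at the top of the curve. Running a frozen digest beside a fresh one will separate instrument drift from preparation.

Then establish fixed factors over six or more independent runs spanning analysts, columns and a source clean. Verify each batch with aliquoted, HILIC-assigned reference material, rederiving only after an investigated failure or major service, and document this through partial revalidation. If drift persists, keep that reference as a bracketing calibrator and automate the calculation.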